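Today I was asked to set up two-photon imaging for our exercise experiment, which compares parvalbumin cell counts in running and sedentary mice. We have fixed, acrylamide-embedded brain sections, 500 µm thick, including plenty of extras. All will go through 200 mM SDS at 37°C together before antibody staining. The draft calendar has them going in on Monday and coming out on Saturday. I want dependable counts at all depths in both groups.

Saturday worries me. Antibody reach is generally greatest after one or two days of this treatment and shrinks by three, probably because epitopes suffer. Two-photon excitation cannot reveal unlabeled cells, however transparent the section. Since experience varies among labs, I'll pilot all three durations with a one-day stain and matched imaging. Plane by plane, I'll subtract mean background from mean intensity within the cell masks, then locate the half-maximum depth. The calendar gets whichever duration pushes that deepest without sacrificing brightness.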